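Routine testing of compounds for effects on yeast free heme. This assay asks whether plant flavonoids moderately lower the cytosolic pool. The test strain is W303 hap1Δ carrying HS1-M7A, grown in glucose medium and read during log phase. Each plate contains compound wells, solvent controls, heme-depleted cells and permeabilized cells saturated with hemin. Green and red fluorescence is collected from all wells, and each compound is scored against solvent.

1. Keep M7A for this assay. It tends to sit near empty when Hap1 is functional, but this strain has HAP1 deleted. Expect roughly 25-60% occupancy, with room to fall, whereas HS1 would be saturated.
2. Convert each eGFP/mKATE2 ratio, R, to occupancy with (R − R_empty)/(R_full − R_empty). Take the limits from the depleted and saturated wells, because calibration is specific to the strain.
3. Score a drop below solvent controls that exceeds replicate noise as lower free heme, since the sensor is working within its range.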